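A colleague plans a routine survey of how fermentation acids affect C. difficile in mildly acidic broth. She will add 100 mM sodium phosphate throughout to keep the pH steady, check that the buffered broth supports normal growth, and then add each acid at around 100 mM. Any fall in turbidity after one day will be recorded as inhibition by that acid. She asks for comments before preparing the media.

The plan needs one substantial change, which is to vary the buffer. Her check establishes that cells tolerate phosphate when no acid is added, and says nothing about the mixture. For DSM 12056 in supplemented Wilkins-Chalgren broth at pH 5.6–6.1, that check passes, yet the phosphate converts a harmless dose of succinate into a strong inhibitor and all but stops growth with propionate. Other strains and media may or may not respond alike, so she should examine her own.

I recommend making the broth at her working pH with 0, 10, 50 and 100 mM phosphate, and growing cultures with and without every acid in each version. Each acid culture should be expressed as a percentage of the acid-free culture containing the same amount of buffer. A percentage that moves as phosphate rises is the sign of an interaction.

She needs pH readings at inoculation and at harvest. Without them, drift in a lightly buffered tube could be mistaken for the true response to the acid.

She should also prepare separate cultures, with and without acid, in which NaCl supplies the ionic strength of the planned buffer. Topping all tubes up to equal sodium would not accomplish this, because succinate and hydrogen phosphate carry two charges and contribute disproportionately. Ionic strength is only a suspected explanation, but these cultures will help her choose a remedy.

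If 100 mM allows normal growth and leaves the percentages unchanged, her original plan stands. Otherwise, after excluding pH differences, she should try the least buffer that restricts drift to about 0.2–0.3 units. That 10–50 mM will suffice has yet to be shown, so she must confirm both steady pH and loss of the shift. A remaining shift that also appears with NaCl matched to the weaker buffer calls for less total salt. One that appears only with buffer calls for another buffer.

I would approve the full survey once a medium passes these checks.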